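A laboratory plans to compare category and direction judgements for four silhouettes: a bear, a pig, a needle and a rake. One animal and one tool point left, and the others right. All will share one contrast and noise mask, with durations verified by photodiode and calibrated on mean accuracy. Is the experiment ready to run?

Display timing is the familiar concern, but the photodiode settles it. Notice instead that one grouping coincides with a physical difference. Whenever such a difference contributes to a score, the grouping takes the credit. Disease genes, for instance, look exaggeratedly distinctive in interaction networks because they concentrate in functions with unusual connections of their own.

Here both tools are thin and both animals bulky. If the mask erases thin shapes more readily, "nothing there" implies "tool" while leaving direction a toss-up. Category accuracy would probably be inflated, suggesting privileged access to meaning.

The plan is not ready, since identical masking doesn't ensure comparable judgements. Check the suspicion with a present/absent pilot containing 50% blanks. Obtain each observer's d′ for every silhouette at intermediate delays. If these differ, adjust contrasts or substitute bulkier tools, and retest until detection is similar. Then use that set unchanged for both tasks.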